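A psychologist would naturally assume that a quiet nature film leaves volunteers as it found them. Viewed alone in a dim room, however, it makes many feel detached, possibly through passive immersion. A procedure intended to induce detachment then looks feeble beside it.

A microscopist might equally trust a tension sensor with one attachment removed to define zero force. In living tissue it can report more apparent tension than the intact sensor, possibly because truncation reshapes it. Each baseline adds something to the very quantity being measured.

**Worked case**

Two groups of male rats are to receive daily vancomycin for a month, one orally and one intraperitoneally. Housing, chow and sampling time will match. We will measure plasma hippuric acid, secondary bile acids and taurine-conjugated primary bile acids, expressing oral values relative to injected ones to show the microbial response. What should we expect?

Every result here is scaled to another intervention, so any response that the two share is divided away. The injection, like the film and the truncated sensor, may be active. If so, the microbial response will look too small, although the analogies cannot say for which markers.

Those must be learned individually, from limited evidence. Injected vancomycin lowers secondary bile acids despite mainly renal clearance, probably by reaching the intestine. It also lowers hippuric acid, as do roxithromycin and streptomycin whether swallowed or injected. Expect both ratios to understate the oral fall. Taurine-conjugated primary bile acids should separate the routes better, rising clearly only with oral vancomycin.

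Express values relative to concurrent untreated rats instead, and contrast each route with its own vehicle. Test the injected animals' faeces for drug and community changes, even if their taurine conjugates look normal.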